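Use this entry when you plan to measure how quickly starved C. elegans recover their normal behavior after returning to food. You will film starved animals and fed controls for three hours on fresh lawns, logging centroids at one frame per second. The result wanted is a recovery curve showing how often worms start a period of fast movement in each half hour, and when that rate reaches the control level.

1. Compute speed, acceleration magnitude and sideways acceleration. Apply asinh(value/scale), with scales near 1 µm/s and 1 µm/s², which avoids the long left tail of log speed. Set r = 1 where successive velocities have a negative dot product, to capture reversals.
2. **Segment with a hidden Markov model using Student's t emissions.** Hands-on experience says Gaussians will give states lasting seconds, and each fast fragment would count as a new start. Use P ∝ pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ), x holds the features, μ is the state mean, C the covariance and p the reversal probability.
3. Fix the switching probability near Δt/τ, with τ = 86,400 s, to penalize switching. Expect bouts of a minute or two.
4. Fit up to three states by forward-backward with C pooled, then free C and the transitions for one pass. Use one model for both groups so that their states are comparable.
5. View the video at switches to confirm what is being counted.
6. Plot entries into the fastest state per worm per half hour, and report when the starved curve reaches the controls.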